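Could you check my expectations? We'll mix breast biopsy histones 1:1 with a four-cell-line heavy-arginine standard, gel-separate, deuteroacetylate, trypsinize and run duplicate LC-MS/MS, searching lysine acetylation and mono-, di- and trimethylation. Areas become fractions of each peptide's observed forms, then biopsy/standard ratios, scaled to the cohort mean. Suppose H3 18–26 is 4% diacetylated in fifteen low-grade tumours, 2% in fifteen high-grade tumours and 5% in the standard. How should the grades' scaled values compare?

The comparison depends on whether measurement errors differ between grades. Deuteroacetylation blocks the free lysines, so trypsin releases the same KQLATKAAR peptide from each acetylation state. These forms are chemically almost identical, differing by 3 Da per natural acetyl group, and should be recovered and ionized alike. Unequal mixing cancels when each channel is converted to fractions.

One possible distortion is that unsearched forms are missing from the denominator and may differ between tumours. To erase a twofold difference, however, they would have to hide about half of this peptide in one grade alone, which is implausible for a peptide dominated by unmodified and acetylated forms.

Isotope overlap could also inflate the standard's signal. With the usual arginine-10 label, the heavy diacetylated form lies about 4 Da above the light unmodified form, whose isotope tail is weak there. That small contribution is nearly the same in both grades and largely cancels on scaling.

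The biopsy/standard ratios should be 4/5 = 0.8 and 2/5 = 0.4, giving a cohort mean of 0.6. The scaled values should therefore be about 1.33 for low-grade and 0.67 for high-grade tumours, or +0.5 and −0.5 if centred after log2 transformation. The standard's 5% cancels, and the twofold difference is preserved.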